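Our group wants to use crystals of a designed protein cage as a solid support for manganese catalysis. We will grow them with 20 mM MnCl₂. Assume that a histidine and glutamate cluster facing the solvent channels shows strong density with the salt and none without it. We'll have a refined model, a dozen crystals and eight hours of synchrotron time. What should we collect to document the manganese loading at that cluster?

Plan to measure how the cluster's anomalous signal changes across each relevant absorption edge. A peak at the manganese edge is the obvious evidence, but it cannot show that manganese is the only occupant. In a protein crystal, a site that depends on added manganese salt can contain zinc that was never in the recipe. Whether designed cages do this is unknown, so check yours.

Begin the shift with an X-ray fluorescence spectrum excited at about 12 keV. With manganese as the only metal, go straight to the ordinary confirmation at its edge. A zinc line means that zinc is somewhere in the sample, and diffraction must then show whether it is at the cluster.

In that case, scan to find the exact edges, and give most of your time to four good datasets from the same crystal. Collect near 9.60 and 9.70 keV to span zinc, and near 6.50 and 6.60 keV to span manganese. Span any other metal that the spectrum reveals. A strong peak at 9.70 keV is not enough to identify zinc, since manganese contributes there too. The evidence is an increase from 9.60 to 9.70 keV.

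Hold the phases and resolution fixed when you calculate the anomalous difference maps. Raw σ values partly reflect how noisy each dataset is, so the peaks need a shared scale. Try the cage's well-ordered sulfurs first, calculating A = f″(S) × site peak / mean sulfur peak, with f″(S) of about 0.8 electrons at the two lower energies and 0.4 at the two higher ones. For a rough occupancy of each metal, subtract A below its edge from A above it and divide by 3.4 electrons.

Describe the cluster as manganese-loaded if good data show a jump at that edge alone. If only another metal jumps, assign that metal. If several jump, report mixed loading and list each one.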